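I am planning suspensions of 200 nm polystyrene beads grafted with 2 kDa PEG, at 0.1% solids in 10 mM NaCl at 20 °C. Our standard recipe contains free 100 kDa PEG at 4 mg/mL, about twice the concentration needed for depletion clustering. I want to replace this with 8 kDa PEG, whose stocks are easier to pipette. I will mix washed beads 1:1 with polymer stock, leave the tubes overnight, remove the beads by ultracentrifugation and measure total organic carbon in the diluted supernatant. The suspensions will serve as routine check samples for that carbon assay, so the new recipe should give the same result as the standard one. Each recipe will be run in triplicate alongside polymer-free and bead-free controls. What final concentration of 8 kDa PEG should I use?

The assay sees the carbon left in the supernatant, and PEG is about 54.5% carbon by mass at either chain length. End groups shift that by only about 0.2% in relative terms at 8 kDa. So 4 mg/mL of either polymer supplies roughly 2.18 mg/mL of carbon. The shorter chains will give a shorter and much weaker depletion attraction at that concentration, and the beads will probably stay dispersed, but that matters only if it changes what I pipette off after the spin.

Could single beads stay behind where clusters would have pelleted? They hold about 0.9 mg/mL of carbon, so carryover would show. But a 200 nm polystyrene bead in water sediments at around 1,000 S, which an ultracentrifuge clears easily, and the 8 kDa solution is the less viscous of the two. I don't need clustering to remove them, and the polymer-free controls already test the clearance of single beads.

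The spin could also pull down more of the longer polymer. Even 100 kDa PEG sediments at only about 1 S, though, so it should barely move in a run sized to pellet the beads. Nor can the pellet trap or exclude much polymer, since the beads occupy only about 0.1% of the volume.

Long chains might adsorb more strongly overnight. I have about 0.03 square metres of bead surface per millilitre, so even a generous milligram per square metre would remove under 1% of the free PEG, and the grafted layer should keep it well below that. Any carbon shed by the washed beads should be small and common to both recipes. At the analyser, both polymers are dilute, dissolved and chemically alike, so I expect them to oxidise equally well, and the bead-free controls would reveal a discrepancy.

I'm confident that matching mass concentration is right. Raising the concentration to recover the clustering would just raise the carbon reading in proportion. I'll use 8 kDa PEG at a final 4 mg/mL, mixing an 8 mg/mL stock 1:1 with the washed beads, and run the triplicates and controls as planned.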